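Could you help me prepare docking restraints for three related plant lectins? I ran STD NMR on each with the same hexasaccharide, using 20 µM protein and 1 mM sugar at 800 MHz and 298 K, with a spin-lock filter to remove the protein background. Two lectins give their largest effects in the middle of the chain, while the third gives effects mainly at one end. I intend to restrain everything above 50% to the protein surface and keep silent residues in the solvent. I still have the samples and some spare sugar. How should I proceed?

First establish whether those silent residues are still visible. Exchange between free and bound states can broaden a central contact until it gives no STD, even at your 50-fold excess. Normalization then promotes a surviving signal to 100%, and your restraints would push the real contact into the solvent. Your high field increases this risk.

Treat each lectin separately.

1. Record the sugar alone in the same buffer at 800 MHz and 298 K. Mark signals that are already broad as undetermined.

2. Record the mixture's off-resonance spectrum without the spin-lock, which further suppresses broad lines. Overlay it on the free spectrum and compare the width and height of every assigned signal before choosing reporter protons. This comparison decides everything that follows.

3. If there is no marked selective broadening, calculate STD = (I_off − I_on)/I_off and normalize to the strongest proton. Initial build-up slopes reduce longitudinal relaxation bias, although they cannot restore lost signals.

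4. If particular protons broaden severely only with protein, calculate no percentages for that lectin, and abandon its 50% cutoff. Mark those protons as probably involved, with unmeasurable STD. Separately mark the surviving protons with clear STD.

5. Read both sets together. A broadened middle and a responsive end probably both participate, possibly through alternative binding registers, so allow more than one pose. Report "no contact detected" only for sharp residues without STD.

6. Compare percentages only between lectins that passed the overlay check, and compare the others qualitatively.

The evidence for this interpretation is limited, so test it on your samples. Adding a competitor or more sugar should sharpen the affected lines, and changing the temperature or field tests for exchange. Uniform broadening locates no epitope and may reflect shimming, viscosity or aggregation. Finally, use broadening to judge which poses are plausible, but never convert it into a distance restraint or an affinity.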